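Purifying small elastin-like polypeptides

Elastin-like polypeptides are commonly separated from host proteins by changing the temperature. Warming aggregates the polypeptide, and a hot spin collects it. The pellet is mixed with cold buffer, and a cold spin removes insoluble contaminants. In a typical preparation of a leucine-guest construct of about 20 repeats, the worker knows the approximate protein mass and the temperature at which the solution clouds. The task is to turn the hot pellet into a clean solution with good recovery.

The clouding temperature does not tell you how cold the pellet must be to dissolve. Short, hydrophobic chains can show strong hysteresis, meaning that they disassemble far below where they assemble, possibly at freezing or lower. Any product still in large aggregates is lost in the cold spin. Leucine constructs of 80–160 repeats generally need only cold mixing, but those near 20 repeats need more help, especially above roughly 0.4 mg/mL. Steps 2 and 4 below matter most.

1. Plan for few cycles. For histidine-tagged material, one may suffice after lysis in 8 M urea and metal-affinity chromatography.
2. Keep time above the transition short. Stop heating once aggregates form, centrifuge without delay, and cool the pellet immediately. Treat room temperature as warm.
3. Add over 2.5 mL of ice-cold buffer per milligram, and maintain that dilution throughout cycling where feasible. Dilution is an unreliable cure once precipitate exists.
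4. Bath sonicate on ice ahead of the cold spin. Begin with half an hour, renew melted ice, and extend the time for resistant pellets.
5. Assess dissolution on an aliquot that has not been centrifuged. Use dynamic light scattering with a prechilled cuvette at 5 °C. Sizes below about 10 nm indicate free chains, while hundreds of nanometers or more indicate aggregates. Because contaminants scatter too, assess crude material with a small test spin and a gel of the supernatant and pellet.
6. Where product remains undissolved, supply additional cold buffer and repeat the sonication before clarifying the batch.
7. Apply the same treatment to thawed concentrated stocks, which may contain micron-sized particles.

Laboratories do not all see the same behavior. The figures are provisional, the improvement in yield is unquantified, and slow dissolution in the cold remains possible. Check recovery with a small amount of each new construct, and do so again before exceeding 1 mg/mL.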